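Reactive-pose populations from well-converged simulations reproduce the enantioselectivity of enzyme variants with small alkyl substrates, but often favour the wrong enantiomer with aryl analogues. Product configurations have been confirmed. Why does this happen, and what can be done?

Most likely, the reactive poses are not equally reactive. When poses interconvert quickly, selectivity depends on the relative free energies of the competing transition states (the Curtin-Hammett principle). Counting poses assumes equal barriers from each, which is often reasonable for small alkyl groups but can fail badly with aryl groups on the reacting atoms.

The causes to consider, likeliest first, are these:

1. The barriers differ. Conjugation, ring twist, interactions with developing charge and clashes that appear only as the bond forms can let a rare pose dominate turnover. More sampling won't reveal these. Compare both transition states by dispersion-corrected DFT in a cluster of roughly 300 atoms, including the pocket lining. For flexible pockets, calculate QM/MM barriers from five to ten snapshots per pathway and combine them with the populations.
2. The force field misranks the poses. Generic aryl torsions and fixed charges can converge precisely on the wrong answer. Check torsions and key aromatic contacts against quantum calculations, then refit.
3. Another step controls selectivity. Bulky substrates may react faster than they reorient or dissociate. Isotope or viscosity effects can help reveal this, in which case binding needs to enter the kinetic model.

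Start with barriers for two failing cases, ideally of opposite preference, and one successful alkyl control. Run the torsion scans alongside, as they are cheap. If refitting restores the correct preference, the populations were at fault. If only the barriers do, use transition-state models for that series, trusting the direction more than the exact ee, and don't discard variants on pose counts. For larger panels, a regression trained on measured aryl selectivities is a practical fallback.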